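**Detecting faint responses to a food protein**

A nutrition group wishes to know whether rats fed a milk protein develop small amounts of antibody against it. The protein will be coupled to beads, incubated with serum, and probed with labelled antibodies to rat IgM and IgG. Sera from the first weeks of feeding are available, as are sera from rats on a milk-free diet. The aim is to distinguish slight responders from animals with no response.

Active complement can suppress bead signals. Unheated mouse serum tested against viral protein at 1:20 reads about two- to tenfold low, losing weak IgM while strong sera remain positive. Further dilution recovers abundant IgG but not that IgM. Laboratories' results differ, and the effect isn't established for rats or food proteins, so test it. Heat likely weak sera and negatives at 56°C for 30 minutes, dilute 1:20, and plate them beside the usual unheated preparations. Adopt heating, with each isotype's cutoff set from those heated negatives, if it distinguishes the two groups better.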